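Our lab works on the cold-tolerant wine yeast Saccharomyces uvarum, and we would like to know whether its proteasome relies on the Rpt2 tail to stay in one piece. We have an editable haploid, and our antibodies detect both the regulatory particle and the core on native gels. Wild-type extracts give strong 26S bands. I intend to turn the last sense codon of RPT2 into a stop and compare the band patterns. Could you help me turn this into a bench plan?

Dropping the final residue is the customary way to disable a tail, but it can leave Rpt2 looking irrelevant when it is not. In S. cerevisiae, that edit is enough to destabilize Rpt3 or Rpt5 docking, while Rpt2 shows its more modest role only once the whole HbYX motif is gone. Weakened particles can also look intact until exposed to the chaperone Nas6.

1. Place your stop so that the last three residues are lost. This is the most important change. S. cerevisiae survives it with enough 26S for the assay, so do not retreat to the milder edit to protect your yield. Confirm growth and 26S in your own strain.
2. Lyse mutant and parent in buffer containing 1 mM ATP and 5 mM magnesium chloride. Keep ATPγS out, as it conceals the defect.
3. Incubate portions with 0, 0.1 and 1 µM purified Nas6. Raise the dose if little happens. Normal S. cerevisiae proteasomes tolerate 10 µM, but test your parent at every dose.
4. Blot native gels with both antibodies. Against each strain's zero-dose lane, look for doubly capped proteasomes falling as free regulatory particle rises. Activity staining alone can confuse poor gate opening with disassembly.
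5. Check that pretreatment with ATPγS protects the particles and that Rpn14 in place of Nas6 does nothing. Avoid Hsm3, which also disrupts normal proteasomes. Borrow an S. cerevisiae Rpt3 or Rpt5 tail mutant as a positive control.
6. Overexpress Nas6 in both strains and compare growth near your species' upper temperature limit.

Selective dissociation of the mutant would show that the tail supports the interface, though not how Nas6 acts. No response would leave the question open. The Rpt2 evidence is qualitative even in S. cerevisiae, and the three-residue rule is unproven in your species. You can test it by running your original allele alongside the full deletion.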